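**Study guide: what a marker covers**

It is easy to read one glowing marker as proof that a cultured cell expresses all four plasmids it was given. In fact, many such cells express only some, for unknown reasons, and even abundant copies can stay silent. The general point is that carrying a gene does not ensure expressing it.

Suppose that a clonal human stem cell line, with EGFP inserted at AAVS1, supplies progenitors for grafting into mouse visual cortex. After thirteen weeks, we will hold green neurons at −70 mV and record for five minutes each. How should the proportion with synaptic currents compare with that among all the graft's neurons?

This plan also treats possession of a gene as a promise of expression, so the exceptions will be miscounted.

| Transfection | Graft |
|---|---|
| Cells receive the plasmid mix | Cells inherit EGFP |
| Some plasmids go unexpressed | Some neurons may be dark |
| Incomplete cells are wrongly included | Dark neurons are wrongly excluded |

The cases share a pattern, with no known common mechanism. The direction of error depends on a fact about grafts: EGFP can be silenced during neuronal differentiation, even at AAVS1. If mature neurons fade most, expect the recorded proportion to be too low. Evidence for that bias is only qualitative.

**What to do**

- Select neurons stained for STEM121 and NeuN with the green channel hidden. Then find f, the fraction whose native fluorescence is bright enough for patching.
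- If a proportion v of visible neurons have input, report a graft-wide range from fv to fv + 1 − f. Hypothetical values of f = 0.6 and v = 0.25 allow 15% to 55%.
- Narrow the range by patching and dye-filling dark cells, then confirming that they are human neurons.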